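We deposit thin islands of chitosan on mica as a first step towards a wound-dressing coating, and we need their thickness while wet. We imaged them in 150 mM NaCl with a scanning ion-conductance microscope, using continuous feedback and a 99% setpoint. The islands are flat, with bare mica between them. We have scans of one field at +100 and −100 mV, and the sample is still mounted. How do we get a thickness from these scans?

Start from what the instrument records. The pipette stops where the current falls to the setpoint, at a standoff d above the surface. Counterions near a charged surface alter that current, even in this much salt, so d depends on the charge density σ and the bias V. For an island f of thickness t on a substrate s,

h(V) = t + d(σ_f, V) − d(σ_s, V).

Let m(σ) be the mean of the standoffs at the two biases. The average height is then

[h(+100) + h(−100)]/2 = t + m(σ_f) − m(σ_s).

Averaging would work if m were constant. However, standoff peaks near zero charge and falls for either sign, and reversing the bias only roughly mirrors the curve. Thus m is smaller over strongly charged surfaces, and the average can be wrong by nanometres.

Subtracting the heights removes t instead. What remains, Δh = h(−100) − h(+100), is almost linear in charge contrast:

σ_f − σ_s ≈ 5.8 Δh,

with σ in mC/m² and Δh in nm, at your salt and settings.

If σ_f = σ_s, the standoffs cancel. A step between identically charged stacked layers therefore gives that layer's thickness directly. For height above mica, use atomic force microscopy (AFM) at about 100 pN, or solve for t as follows.

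1. Use scans taken 2–5 minutes after each bias switch. Level, align and subtract them, and read Δh from the separation of the histogram peaks.
2. Simulate axisymmetric Poisson–Nernst–Planck approach curves over ±50 mC/m² with your pipette's geometry, meshing finer than the Debye length near surfaces. This gives d(σ, V).
3. Record approach curves over bare mica at both biases in quick succession. Match their standoff difference to the simulation to find σ_s, then add 5.8 Δh to get σ_f.
4. Calculate t = h(V) − d(σ_f, V) + d(σ_s, V), and report both raw heights with it.

The correction rests on limited evidence from lipid bilayers, so treat it as an estimate and check it by AFM. Agreement between the corrected polarities is largely built in.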